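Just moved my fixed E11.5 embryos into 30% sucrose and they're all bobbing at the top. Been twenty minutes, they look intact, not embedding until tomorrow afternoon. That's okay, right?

Yes, that's completely normal. Fixed embryos are less dense than 30% sucrose, so they float until it soaks in. At E11.5, they usually sink within several hours or overnight.

Leave them at 4°C in at least ten times their volume, rocking gently if you can, and they should be on the bottom well before tomorrow afternoon. If one is still floating in the morning, nudge off any trapped bubble and give it a few hours in fresh sucrose.

Before embedding, 30 to 60 minutes in equal parts 30% sucrose and OCT helps keep the tissue from separating from the block when you cut.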